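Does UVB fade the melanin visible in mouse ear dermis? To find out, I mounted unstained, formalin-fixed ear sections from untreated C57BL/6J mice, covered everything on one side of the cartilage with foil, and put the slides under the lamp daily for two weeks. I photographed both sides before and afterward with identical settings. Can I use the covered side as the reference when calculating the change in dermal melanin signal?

Yes, you can. A shaded face becomes a doubtful reference when a living mouse's ear is repeatedly irradiated, because its dermal melanin can fall below that of unirradiated animals. Your tissue was fixed before exposure, so it cannot mount that response.

For each section, divide the exposed side's after-to-before signal ratio by the covered side's after-to-before ratio. Average the sections from each mouse, then report the mean across mice with a confidence interval. A value below one indicates fading beyond any caused by storage or imaging drift.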